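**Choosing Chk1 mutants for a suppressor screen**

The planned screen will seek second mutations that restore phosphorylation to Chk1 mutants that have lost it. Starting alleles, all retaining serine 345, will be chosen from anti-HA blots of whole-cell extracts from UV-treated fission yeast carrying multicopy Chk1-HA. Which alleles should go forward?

Most people would choose every nonshifter, but that risks screening to restore something already present.

1. **Retest nonshifters first.** Multicopy mutants can be phosphorylated without visibly shifting, even when wild type shifts.
2. **Immunoprecipitate from 10 mg of extract with phosphatase inhibitors.** Blot for phospho-S345 to detect modification and HA to check recovery, including untreated, wild-type and S345A controls.
3. **Exclude mutants with reproducible UV-induced bands absent from S345A.** Even faint ones indicate phosphorylation.
4. **Advance blanks with comparable recovery and strong wild-type signals.** Sensitivity is finite, so label them "no detectable S345 phosphorylation."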